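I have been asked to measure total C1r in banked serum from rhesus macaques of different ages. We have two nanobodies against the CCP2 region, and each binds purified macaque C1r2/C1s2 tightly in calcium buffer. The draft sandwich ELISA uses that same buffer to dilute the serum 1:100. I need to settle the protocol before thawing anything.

Those binding data omit C1q. Serum C1r sits in assembled C1, which probably hides CCP2 epitopes, so my wells could stay blank. I cannot count on a hundredfold dilution to free it, whatever equilibrium calculations predict. Because C1 needs calcium, I will dilute sera and standards in calcium-free PBS containing 0.05% Tween-20, 0.5% BSA and 5 mM EDTA. The evidence is thin and may not extend to macaques, so I will first run serum and purified C1r with and without EDTA. If only serum gains signal, that points to unmasking.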